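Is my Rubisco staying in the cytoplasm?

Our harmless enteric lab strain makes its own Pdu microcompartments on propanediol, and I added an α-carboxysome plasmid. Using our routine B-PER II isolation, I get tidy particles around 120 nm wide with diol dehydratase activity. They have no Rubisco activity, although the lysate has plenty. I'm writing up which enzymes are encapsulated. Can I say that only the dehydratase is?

Not yet. Your isolation is the Pdu one, and it can leave carboxysomes behind even when they match Pdu particles in width.

Regrow the strain and share the cells between two tubes before adding detergent. Keep your routine exactly as it is for tube one. For tube two, use the full carboxysome method: sonicate in Tris-EDTA-magnesium-bicarbonate buffer with 10% CelLytic B and protease inhibitors, clear at 12,000 × g, pellet at 47,000 × g, then spin through 10–50% sucrose for 30 minutes at 105,000 × g. Blot for particles around 40%. Merely bolting a gradient onto your routine may not work, as the cause of the loss is unidentified.

Now measure Rubisco and dehydratase in both samples, adding blots for both shells and electron microscopy. If Rubisco is still absent, hunt through the fractions you normally discard. Dehydratase activity per milligram may be only about half that of a Pdu-only strain.

This pattern is known from a single host, so put single-operon strains through both methods. You'll also need two-colour imaging before claiming that the cargoes occupy separate particles.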